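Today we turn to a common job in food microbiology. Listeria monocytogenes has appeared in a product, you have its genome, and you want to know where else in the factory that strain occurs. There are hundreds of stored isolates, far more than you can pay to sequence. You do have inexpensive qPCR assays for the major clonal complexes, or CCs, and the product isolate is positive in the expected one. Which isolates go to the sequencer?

Two isolates can be almost indistinguishable across their genomes even though only one carries the gene your assay detects. The CC9 marker lmo1118 can behave this way, probably through deletion by flanking insertion sequences. So if you see your reference amplify and then throw out the negatives, you may throw out the very strain you are tracing. To dismiss an isolate, you need evidence of what else it is.

Begin by writing down the factory's known CCs, or those typical of the industry if there are no records. Inspect existing genomes for missing markers.

Next, establish your own cycle threshold cutoffs. Run known positives and negatives with similar amounts of DNA, and draw each line just past the early bunch of true positives. Why not borrow a published number? Because the wrong CC can amplify several cycles later and still pass it. Anything in between stays unassigned.

Now run the target assay and hold on to the positives. Take the negatives through the other assays, from commonest CC to rarest, dropping each isolate only when it is plainly positive. Check the species of whatever survives, and save sequencing places for that group. Then choose target positives covering different places and times. When money is tight, sample both groups and call the unsequenced candidates unresolved. Whole-genome distance from the reference settles who matches.

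Finally, audit yourself. Multiply the unassigned count, U, by the fraction f of those sequenced that proved to be the target CC. With P marker positives, your missed fraction is Uf/(P + Uf). Separate gene loss from failed PCR by searching the reads, as assemblies can drop this region. Sequence a few dismissed isolates too.

Evidence for frequent loss is limited, and your clone may show hardly any. Expect less benefit where unexpected CCs abound. And if you can afford to sequence every negative, do that and skip the extra assays.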